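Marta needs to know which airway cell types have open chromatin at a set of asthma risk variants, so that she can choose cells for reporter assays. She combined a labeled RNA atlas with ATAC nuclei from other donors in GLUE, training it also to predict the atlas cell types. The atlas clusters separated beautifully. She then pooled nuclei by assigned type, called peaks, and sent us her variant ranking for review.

The only quality check here concerns RNA cells, while every peak depends on the names given to ATAC nuclei. If basal nuclei enter the secretory pool, their open sites can send Marta to the wrong cells for her assays. An added RNA classifier rarely improves those names, and with GLUE it tends to make them worse, even for shared types. Her ranking could still be right, but the clusters cannot establish that.

She should refit with the label loss switched off, assign nuclei by a vote among 30 RNA neighbors, and rebuild the peaks and ranking. Variants that change cell type deserve inspection before she orders constructs.

To justify her original model, she needs independently annotated ATAC nuclei. She should hold seeds and voting fixed, tune the label-loss weight on some donors, and compare it with zero weight on others. Average recall across shared types must improve by more than it fluctuates between runs. If she has no such annotations, the reporter experiments should follow the unsupervised ranking.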